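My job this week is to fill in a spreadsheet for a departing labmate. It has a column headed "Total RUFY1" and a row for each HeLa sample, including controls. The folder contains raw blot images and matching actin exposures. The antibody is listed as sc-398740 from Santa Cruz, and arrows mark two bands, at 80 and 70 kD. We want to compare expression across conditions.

The catalog number decides which arrow I follow. Those sizes suggest Rabip4′ and Rabip4, the long and short isoforms, yet silencing RUFY1 in HeLa leaves this reagent's 70 kD band standing. Counting that cross-reaction would overstate abundance and, if it is constant, flatten differences between conditions.

So I'll measure just the upper band and rename the column "RUFY1, long isoform". These images cannot supply a total.

After displaying the bands as light on dark, I'll subtract the local background mean from the 80 kD mean and multiply by the box area. Both regions must stay clear of the lower band, and fused bands will need rerunning for longer. Each value gets divided by its lane's actin signal and then by the average normalized control from that blot.

I also want an all-isoform knockdown probed from our vial, because this behavior has had little independent checking. Using identical boxes, I should see most of the signal go. Otherwise, I'll examine depletion efficiency and box contents before trusting the spreadsheet.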